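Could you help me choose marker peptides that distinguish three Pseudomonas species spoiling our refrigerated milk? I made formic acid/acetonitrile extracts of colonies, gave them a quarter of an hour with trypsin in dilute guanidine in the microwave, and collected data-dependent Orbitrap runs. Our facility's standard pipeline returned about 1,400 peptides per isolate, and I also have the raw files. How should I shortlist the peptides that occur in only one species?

Your quarter-hour digest in guanidine is the detail that matters. It can leave long peptides with several uncut sites in the majority, whereas standard pipelines usually consider only two missed cleavages. Your lists may therefore lack over half the identifiable peptides, and a region that seems absent from one species may be sitting inside a longer fragment.

Rebuild the lists first, allowing five missed cleavages, masses to 6,000 Da, and lengths and charges that cover your precursors. Two to three times as many peptides is a reasonable expectation, although support for that figure is narrow.

To verify it, calculate M = z × (m/z − 1.0073) for all fragmented precursors in the raw files and look for a substantial population beyond 3,000 Da. Then search one file per species at each limit from two to five, keeping the false discovery rate at 1% and changing nothing else. Go further if necessary, and reprocess everything at the lowest value where counts level off.

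Now shortlist reproducible peptides whose sequences are unique to one species. Inspect the scores and isotope envelopes of large candidates, since their charges are more easily misassigned.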